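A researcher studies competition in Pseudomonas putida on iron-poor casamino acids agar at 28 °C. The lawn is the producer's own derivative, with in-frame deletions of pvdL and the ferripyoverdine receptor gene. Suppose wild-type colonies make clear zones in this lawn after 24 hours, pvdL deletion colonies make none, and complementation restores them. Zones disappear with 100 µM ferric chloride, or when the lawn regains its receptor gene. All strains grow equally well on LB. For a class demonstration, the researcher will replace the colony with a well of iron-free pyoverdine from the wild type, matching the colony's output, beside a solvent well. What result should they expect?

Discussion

The first step is to establish what makes the zone. Its loss with pvdL deletion and return with complementation tie it to pyoverdine synthesis, while rescue by ferric chloride points to iron starvation. The question is whether the molecule alone can do what the living colony does.

One alternative is that pyoverdine signals the producer to make a separate antibacterial, which a purified preparation would lack. Added iron would switch that off too, so iron rescue cannot settle the matter. However, the lawn derives from the producer and should share its immunity proteins. It is also rescued by regaining the ferripyoverdine receptor, exactly as expected if it is surrounded by chelated iron that it cannot import. Equal growth on LB argues against general sickliness.

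A second possibility is that the colony must consume the iron, whereas a well can only release something that binds it. For this lawn, those amount to nearly the same thing. Pyoverdine holds ferric iron far more tightly than the amino acids in the medium do, and the lawn lacks the means to retrieve it. An efficient backup receptor or competing siderophore should already have protected it beside the colony. Because the preparation is iron-free, its full binding capacity is available against the small amount of iron in the agar.

The last difference is delivery. A well releases its dose at once, and diffusion then dilutes it, while a colony secretes gradually. Yet the amounts are matched, bound iron stays bound, and the well acts before the lawn has grown appreciably. Timing could therefore alter the diameter or sharpness of the zone, but is unlikely to abolish it.

The researcher should expect, with high confidence, a clear zone around the pyoverdine well after about 24 hours at 28 °C, broadly resembling the colony's, and growth right up to the solvent well. The clearing marks cells that failed to multiply for lack of iron, and the demonstration can run as described.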